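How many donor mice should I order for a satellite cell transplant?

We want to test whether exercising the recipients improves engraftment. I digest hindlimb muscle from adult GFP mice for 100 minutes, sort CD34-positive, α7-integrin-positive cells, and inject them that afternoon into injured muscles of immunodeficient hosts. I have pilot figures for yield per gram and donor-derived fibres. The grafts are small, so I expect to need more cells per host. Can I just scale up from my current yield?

Best answer: Change the isolation before placing the order, because it affects both your yield and what each cell can do. Within 40 minutes in the enzymes, p38 and JNK are active, reducing survival and engraftment even in cells injected the same day. Extra donors would supply more cells with the same damage.

The remedy is a short digest with both kinases blocked throughout. Call 10 µM SB202190 plus 2.5 µM SP600125 "1×", and dilute them from DMSO stocks that morning.

Dissect into HBSS containing 0.2% BSA, antibiotics and 0.1× drugs. Chop the muscle in collagenase A (2 mg/mL), dispase II (3 mg/mL), DNase I (10 µg/mL), CaCl₂ (0.4 mM), MgCl₂ (5 mM) and 1× drugs. Hold it at 37 °C with a gentle shake every 10 minutes. After 20 minutes, allow it to settle and draw the upper phase into ice-cold HBSS/BSA with 1× drugs. The remainder gets fresh enzyme mix for a final 20 minutes.

Pass both fractions together through a 40 µm strainer and pellet for 10 minutes at 300 × g. Do a 10-minute red cell lysis in 1×, using 0.1× for washes. After 45 minutes of staining on ice, collect live CD34-positive, α7-integrin-positive cells lacking lineage markers and SCA1. Your stain, sort buffer and collection tubes all need 1×.

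Run a DMSO-only preparation alongside at first. The drugs should lower phospho-HSP27 and phospho-c-JUN at the end of digestion and raise viability and yield.

Then calculate donors as injected muscles × cells per injection ÷ new yield per donor, rounding up and allowing for losses. A reasonable starting dose is 50,000 cells. The engraftment evidence is limited, applies to injured, immunodeficient hosts partly depleted of their own stem cells, and does not establish what shortening alone contributes. Repeat your pilot graft before settling the numbers.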